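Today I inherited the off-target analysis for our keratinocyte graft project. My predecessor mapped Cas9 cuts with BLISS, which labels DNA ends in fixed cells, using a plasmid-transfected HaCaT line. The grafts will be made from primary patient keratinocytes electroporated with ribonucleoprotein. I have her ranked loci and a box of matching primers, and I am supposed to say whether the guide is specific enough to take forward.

Her primers alone cannot answer this. BLISS takes a snapshot that can miss rare cuts, and patient cells given ribonucleoprotein may favor different loci. I could get uniformly clean results while overlooking real editing. I will search the genome for matches with at most three mismatches over the PAM-proximal 19 bases, add them all to her loci, and deep-sequence the lot in keratinocytes edited by the graft protocol, beside unedited cells from the same patient. I have no good estimate of the miss rate, so I will check whether any positives came from prediction alone.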